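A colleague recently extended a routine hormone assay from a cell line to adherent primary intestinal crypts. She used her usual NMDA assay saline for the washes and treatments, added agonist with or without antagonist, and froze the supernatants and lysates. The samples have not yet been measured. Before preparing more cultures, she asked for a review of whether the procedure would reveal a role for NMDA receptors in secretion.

Most people would begin with Mg²⁺-free saline, because magnesium plugs the channel at resting voltage. If hers was made that way, the samples may mislead. Established crypts can lose their grip rapidly in such a buffer, calcium notwithstanding, whereas GLUTag cells tolerate it. Losses during washing weaken the signal. Losses during treatment deplete the lysate and exaggerate 100 × supernatant / (supernatant + lysate), roughly twofold if half the lysate disappears.

Above all, she should wash with magnesium present and retain it during stimulation. A suitable saline contains, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES, at pH 7.4, supplemented with 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine.

Any decrease needs a pilot, as the detachment evidence is slight and these workarounds are unvalidated. She should process spare wells from start to finish at 1.2, 0.6, 0.3 and 0.1 mM, recounting the same fields and measuring LDH leakage, basal output and forskolin/IBMX responsiveness. The lowest concentration performing like 1.2 mM becomes her stimulation condition.

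Next, she should allow for the remaining block. A neuronal estimate of the unblocked fraction is 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV. At −60 mV, that is about 7% at 1.2 mM and 22% at 0.3 mM, so seeing no response would settle little.

Should the crypts need full magnesium, she can depolarize them mildly with KCl, matching it in controls. She could also move to a tolerant line with confirmed receptor subunits and hormone. GLUTag serves for GLP-1 but poorly for PYY.

Antagonists should be tested both alone and alongside agonist and glycine. Blockade may increase release, and the effect can depend on glycine, so she should try 10 and 300 µM. GluN1 knockdown offers a specificity check.

Finally, she should verify attachment every time, spin floating cells out of supernatants, and doubt any increase that coincides with fewer crypts or less total hormone.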